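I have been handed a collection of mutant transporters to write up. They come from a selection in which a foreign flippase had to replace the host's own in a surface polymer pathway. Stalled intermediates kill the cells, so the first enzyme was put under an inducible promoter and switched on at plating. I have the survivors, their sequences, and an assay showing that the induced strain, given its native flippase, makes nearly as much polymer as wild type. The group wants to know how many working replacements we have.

A quick count of survivors could badly overstate how many work in a normal cell. I am tempted to say that native expression asks only a little more of them, since the polymer yields are so close. But both yields were measured with an efficient flippase. Their difference does not tell me the extra burden on a weak one.

If a later step caps output, similar yields could hide quite different precursor supplies. New activities also tend to be feeble, so my hits may sit just above the survival threshold. Neither explanation is established, and I need a direct test.

First I will drop survivors that make no polymer and retransform the other alleles. That shows they cause rescue under the selection conditions.

Next I will measure polymer per cell mass, colony size and cell shape for each, against wild type and the selection strain carrying the native flippase. Low yield will warn me of marginal function.

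The deciding experiment needs a second strain, with the initiating enzyme under native control and an inducible native flippase elsewhere. I will keep that copy induced while placing each variant at the native flippase locus, retaining the promoter and ribosome-binding site, so that construction does not select suppressors.

Then I will plate serial dilutions with and without inducer, alongside native and unmutated foreign flippase controls, and score colony size and the ratio of uninduced to induced counts. Every variant goes on these plates, because a handful cannot speak for the others.

For those that pass, I will delete the inducible copy to exclude leaky expression and confirm that polymer is still made.

My report will give a separate count for each background. Experience here is too narrow to supply a conversion factor, so for now the second count is unknown, and I should warn the group that most could fail.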